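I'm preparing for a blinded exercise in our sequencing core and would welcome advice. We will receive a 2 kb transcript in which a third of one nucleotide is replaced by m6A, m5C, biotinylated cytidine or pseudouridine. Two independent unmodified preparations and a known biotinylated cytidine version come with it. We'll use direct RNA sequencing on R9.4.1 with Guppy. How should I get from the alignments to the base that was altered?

The usual approach is to pool mismatches by reference base and pick the largest rise, but that points to U for both pseudouridine and biotinylated cytidine. It can also make an m6A sample look unmodified.

Keep the positions separate. At each one, divide mismatches by the sum of matches and mismatches, then correct for the unmodified rate at that same site. The ideal correction remains an open question, and simple subtraction is a fair place to begin. Order the corrected values and tally A, C, G and U in the first hundred and last hundred. Look for the base that is enriched among the highest values compared with the lowest.

This gives A for m6A, U for pseudouridine, and C for either m5C or biotinylated cytidine, which it cannot separate.

Since that performance is known from only one template, try the procedure on your known sample first, and on one unmodified preparation against the other. Turn to mass spectrometry if it misses C or the controls show similar enrichment. Otherwise, submit the base enriched in the blinded sample.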